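A cell biologist would naturally assume that equally bright cells have swallowed fluorescent dextran equally fast. However, fly cells begin expelling it within minutes. Latrunculin A slows both uptake and release, so treated cells catch up during long labelling and a large defect vanishes. What is present at any moment is a balance of gains and losses.

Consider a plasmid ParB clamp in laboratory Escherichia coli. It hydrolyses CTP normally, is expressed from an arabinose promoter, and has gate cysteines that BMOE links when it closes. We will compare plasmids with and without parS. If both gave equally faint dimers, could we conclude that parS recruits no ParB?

Closure corresponds to uptake and reopening to release. If reopening is fast, extra closures will leave little trace, and a working site could be dismissed. There is no labelling pulse to shorten here, since BMOE samples whatever conformations already exist.

In Bacillus subtilis cells, ParB(T22C) barely cross-links with or without parS, apparently because much of the recruited protein is open. Hydrolysis-blocked E78Q closes largely without parS, so neither allele reports loading. A plasmid homolog may differ and needs its own test.

Withhold the conclusion, keep hydrolysis intact, and measure DNA association by ChIP-qPCR, preferably with antiserum. Determine recovery relative to input at parS, its flanks and a distant locus, using the plasmid without parS as baseline. Enrichment above that baseline would establish recruitment however faint the dimer.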